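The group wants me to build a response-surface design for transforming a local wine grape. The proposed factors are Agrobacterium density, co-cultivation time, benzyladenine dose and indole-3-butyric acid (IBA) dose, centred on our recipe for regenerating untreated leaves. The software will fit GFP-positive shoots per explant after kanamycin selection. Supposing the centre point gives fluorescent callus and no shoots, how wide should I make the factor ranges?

Transgenic shoot counts can depend on which auxin is present, and none of my four factors changes that. I could widen every range and still be fitting a surface to zeros.

Podarok Magaracha is the case to remember. With benzyladenine and IBA, most of its untransformed leaf explants regenerate, while inoculated ones on kanamycin get no further than transgenic callus. Moving up the IBA axis achieves nothing. Roughly 0.4 mg/L indole-3-acetic acid (IAA), used instead, gives a few transgenic shoots. Whether our grape shares that response is something I have to check.

So auxin identity goes first, as a two-level factor: our present medium against the same medium with IBA replaced by 0.4 mg/L IAA. I'll allocate several hundred explants to each from a common inoculation, hold selection and light constant, and compare independent marker-positive shoots per explant. Events this rare would be lost across dozens of small runs.

The dose surface can wait until one auxin produces shoots. Then I'll cross 0.1–0.5 mg/L of it, in steps of 0.1, with 1.5–3.0 mg/L benzyladenine, in steps of 0.5.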